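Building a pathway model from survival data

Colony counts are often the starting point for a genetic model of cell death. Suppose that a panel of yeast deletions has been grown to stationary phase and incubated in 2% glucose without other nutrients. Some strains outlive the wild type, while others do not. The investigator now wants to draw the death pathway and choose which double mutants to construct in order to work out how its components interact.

A pathway model inherits every omission from its gene list. At 2% glucose, deletions capable of improving survival almost a thousandfold can resemble wild type, so these data cannot exclude genes.

Before making crosses, titrate glucose on wild type and reassay the panel at the lowest concentration producing full killing, usually near 10 mM, alongside 2%. Compare log10(mutant survival / wild-type survival) across the two conditions. Retain genes whose deletion protects at either, marking those effective only in low glucose as dose-dependent. Do not draw a separate high-glucose pathway as established, because that explanation remains unproven.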